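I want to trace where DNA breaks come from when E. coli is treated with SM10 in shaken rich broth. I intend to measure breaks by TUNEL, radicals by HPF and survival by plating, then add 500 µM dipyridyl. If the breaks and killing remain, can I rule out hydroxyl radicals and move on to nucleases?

No. In at least one strain grown that way, that dose increases SM10's break signal, HPF signal and killing, without lowering counts by itself. Labs differ in what they see with dipyridyl, so check whether it brings your HPF back to baseline. If it doesn't, failed protection leaves your question open.

Either way, take all three measurements with and without oxygen, omitting dipyridyl and confirming anoxia with a strict aerobe. Judge breaks separately from killing. If breaks persist with little HPF signal, start looking for sources independent of reactive oxygen, including nucleases.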